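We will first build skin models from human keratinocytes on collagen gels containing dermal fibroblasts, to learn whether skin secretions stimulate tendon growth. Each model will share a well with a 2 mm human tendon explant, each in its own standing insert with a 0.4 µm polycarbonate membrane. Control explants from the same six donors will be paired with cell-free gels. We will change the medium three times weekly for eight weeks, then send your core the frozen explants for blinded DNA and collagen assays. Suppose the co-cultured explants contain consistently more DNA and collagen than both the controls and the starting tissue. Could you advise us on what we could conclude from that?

More DNA and collagen than the starting tissue would suggest added cells and matrix, but whose cells would they be? The assays cannot distinguish tendon cells from dermal fibroblasts, which are also human and also make type I collagen. The interpretation therefore rests on the inserts keeping them apart.

How well would they do that? A 0.4 µm pore stops nearly all cells, and there are two membranes to cross. Still, a flawed seal, a liquid bridge over a rim or a droplet carried during roughly 24 medium changes could transfer a few. Over two days that would hardly matter. Over eight weeks, a hundred fibroblasts doubling every five days could pass through eleven doublings and reach about 200,000, space permitting. A tendon piece of a few cubic millimeters might start with only tens of thousands of cells. Colonizers could thus dominate its DNA and deposit collagen, while cell-free gels could never seed the controls.

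Could collagen simply transfer from the gel instead? Cells can release gel fragments, but these would be diluted and repeatedly removed with the medium, and they would not explain the DNA. I consider that minor. Could unequal explants or donor differences produce the pattern? Donor matching handles the latter, and random size differences are unlikely to favor co-culture consistently across six donors.

Does that consistency also argue against colonization? It argues against a freak accident, but every well shares the same geometry and handling, so a small leak could recur.

I would conclude that co-culture increases explant DNA and collagen, without yet attributing this to secretions or to growth of the tendon's own cells. Results on such colonization differ between labs, and it may well not occur here, but I am fairly sure it could mimic your result. Have part of each DNA extract genotyped by short tandem repeat profiling against the tendon and skin cell donors, who must be different people. If the DNA is overwhelmingly tendon-derived, stimulation by soluble factors becomes the reasonable reading.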